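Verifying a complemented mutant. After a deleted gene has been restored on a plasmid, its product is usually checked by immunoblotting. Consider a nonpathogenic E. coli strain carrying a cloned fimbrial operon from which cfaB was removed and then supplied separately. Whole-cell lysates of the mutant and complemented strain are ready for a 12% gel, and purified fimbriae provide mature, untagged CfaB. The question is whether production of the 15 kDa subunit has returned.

Lysate can slow CfaB, so requiring alignment with pure protein may reject a successful complementation. Prepare the positional reference by mixing purified fimbriae into mutant lysate before adding sample buffer, matching the test sample's growth conditions, cell equivalents and approximate band intensity. On the first gel, run pure standard, this mixture, complemented lysate and mutant lysate side by side. Accept a band that aligns with the mixture and is absent from the mutant, even if it lies above the pure standard. Evidence for the shift is narrow, so establish its size locally through repeat runs.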